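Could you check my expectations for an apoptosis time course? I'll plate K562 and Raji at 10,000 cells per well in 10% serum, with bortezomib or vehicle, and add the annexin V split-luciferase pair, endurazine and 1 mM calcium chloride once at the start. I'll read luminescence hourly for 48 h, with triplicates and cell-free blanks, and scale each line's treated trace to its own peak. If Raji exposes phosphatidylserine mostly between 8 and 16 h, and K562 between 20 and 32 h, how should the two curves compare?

Raji should rise first, mainly over 8–16 h, while K562 stays near baseline and then climbs over 20–32 h. Their half-maximal times should be roughly 12 and 26 h. Both will peak at 100% after scaling, and Raji may plateau or decline while K562 is still rising.

Endurazine does need esterase cleavage, but your serum supplies esterase activity to both lines, and substrate is released continuously into the medium. A steady difference in supply would change brightness, which your scaling removes. To erase a gap of about 14 h, supply would have to differ drastically over time, which is unlikely here. The curves should reflect when each line exposes phosphatidylserine.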